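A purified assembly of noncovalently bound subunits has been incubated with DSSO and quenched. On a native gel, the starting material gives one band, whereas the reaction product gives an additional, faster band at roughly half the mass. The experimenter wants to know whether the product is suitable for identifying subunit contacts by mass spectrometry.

Compare the product with untreated protein by size-exclusion chromatography before judging it. The need for this follows from how the band forms.

DSSO can modify any accessible lysine, but bridging requires a second suitable residue nearby, generally within about 26 Å between alpha carbons. A small or lysine-free interface may therefore receive no bridges even in a successful reaction. Its halves then depend on noncovalent contacts, which nearby modifications might weaken enough to fail during a long electrophoretic run. This explanation is untested, and how often such splitting occurs is unknown.

Thus both a broken assembly and an intact but fragile one can give the same band. Only their behavior in solution distinguishes them.

Choose a resin that separates the assembly from half and twice its mass, and load both samples at similar concentrations in physiological buffer. Because shape affects elution, use the untreated peak as the reference. Matching elution supports intact assembly, though not unchanged conformation, so digest that peak. If extra peaks appear, retain only well-resolved intact fractions. Reject the product only when these provide too little protein.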